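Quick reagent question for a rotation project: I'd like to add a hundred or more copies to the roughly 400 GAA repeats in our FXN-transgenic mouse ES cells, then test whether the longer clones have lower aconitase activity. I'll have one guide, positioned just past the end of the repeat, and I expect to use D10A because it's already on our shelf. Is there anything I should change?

Best answer: Get wild-type Cas9. In mouse ES cells, D10A doesn't detectably lengthen this tract, but one cut 13 bp downstream adds around 100–240 repeats in a few percent of clones. Most stay unchanged.

Not every lab gets the same result, so check before scaling up by sizing about 96 clones each from mock, wild-type and D10A treatments, keeping the guide constant. Compare PCR products with the parent's and confirm gains by long-read sequencing. Stick with the guide for up to about 300 cut clones.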